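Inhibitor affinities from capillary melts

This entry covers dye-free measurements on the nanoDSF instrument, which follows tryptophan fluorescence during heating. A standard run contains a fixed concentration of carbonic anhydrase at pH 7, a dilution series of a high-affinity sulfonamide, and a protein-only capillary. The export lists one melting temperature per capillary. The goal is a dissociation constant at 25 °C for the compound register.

A reversible picomolar inhibitor can raise Tm until it equals the protein in concentration and then raise it no further, contrary to equilibrium theory. Sluggish dissociation is a possible cause, and changing the optical readout would not remove it. Such curves are analyzed at their 1:1 point.

1. Determine active protein, Pt, and concentrate the ligand doses, Lt, between 0.5 and 2 equivalents. The result depends on placing saturation correctly. Include several large excesses to expose the shape.

2. Inspect the curve, because its shape decides the analysis. A continuing rise takes an ordinary full fit. Flattening at one equivalent takes step 3. Covalent ligands fall outside this procedure, as do much later plateaus, which may signal poor solubility.

3. Require the model to cross the protein-only value, T₀, and the first saturated capillary. Give later capillaries no weight, since their added ligand brings no added shift and can bias Kd upward by a factor of ten or more. Work in kelvin and mol/L:

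   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−ΔGu/RT)

   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

   Set Tr to 298.15 K. Supply the unfolding enthalpy ΔHu, heat capacity change ΔCp and binding enthalpy ΔHb, because two points cannot determine them as well.

4. Load a second series at pH 5 and use the unfolding parameters for that buffer. Acid lowers sulfonamide affinity, providing a less extreme comparison.

5. Remove the pH dependence so that the two series can be compared:

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   The terms pKs and pKz are the pKa values of the inhibitor and the zinc-bound water. Register the result as unconfirmed if the difference exceeds the assay's roughly twofold uncertainty.

6. Cross-check by titration calorimetry under conditions giving nanomolar binding, such as pH 10, since neutral isotherms are too steep. Two consistent melt series do not prove accuracy, and experience with this analysis is too limited to skip validation on a new enzyme or instrument.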